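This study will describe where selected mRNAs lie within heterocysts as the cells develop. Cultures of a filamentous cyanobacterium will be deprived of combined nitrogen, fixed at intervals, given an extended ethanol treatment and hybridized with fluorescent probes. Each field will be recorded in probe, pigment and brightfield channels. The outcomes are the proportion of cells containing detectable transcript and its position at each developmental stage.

Sampling will continue through 48 hours even if an earlier harvest is blank. Labeling can hold to roughly 20 hours, vanish near 24 and return in mature heterocysts, so ending at the first negative would forfeit those cells.

We will report labeled fractions by time and stage, identifying maturity by low pigment and a thick envelope. Late signal alone will never classify a cell as newly differentiating. Gaps will remain uninterpreted pending ribosomal RNA access controls and independent transcript measurements. Because the timing comes from a single strain, intermediate harvests will locate our own window.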